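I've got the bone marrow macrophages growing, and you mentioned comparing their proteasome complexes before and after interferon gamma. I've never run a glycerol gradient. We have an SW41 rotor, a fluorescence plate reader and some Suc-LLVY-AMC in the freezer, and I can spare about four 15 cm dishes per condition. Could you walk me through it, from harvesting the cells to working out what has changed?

I'd run untreated and treated extracts together on 10 to 40% gradients. Four dishes each should be enough.

- Treat with 20 ng/mL interferon gamma for 48 hours, then scrape into cold PBS and pellet.
- Dounce in 400 µL of 25 mM Tris pH 7.5, 5 mM MgCl2, 2 mM ATP and 1 mM DTT. Avoid salt, which strips PA28, and protease inhibitors. Clear at 16,000 g for 15 minutes and save some input.
- Layer 2.2 mL each of 40, 32.5, 25, 17.5 and 10% glycerol in that buffer, and refrigerate overnight.
- Load equal protein by Bradford, ideally 1 to 2 mg. Balance, attach all six buckets and spin at 28,000 rpm for 18 hours at 4°C with gentle braking.
- Collect 500 µL fractions from the top, practising on a dummy gradient first.
- Assay 20 µL that day in 100 µL buffer containing 100 µM substrate, reading kinetically at 37°C and 380/460 nm. Include epoxomicin controls and parallel wells with 0.02% SDS, which reveals latent 20S.

Plot slopes against fraction number, then blot for an alpha subunit, Rpt5, PA28α, β5 and LMP7. The 26S sediments below the 20S. Expect more PA28 and replacement of β5 by LMP7, possibly modest because macrophages already express immunoproteasomes. Judge both changes from the blots, since PA28 may add little to the activity peak and both β5 and LMP7 cleave LLVY. Their effect on activity varies between preparations, so check with knockout controls before attributing a change to either. If peaks overlap, native gels separate them better. Confirm changes in three independent cultures.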